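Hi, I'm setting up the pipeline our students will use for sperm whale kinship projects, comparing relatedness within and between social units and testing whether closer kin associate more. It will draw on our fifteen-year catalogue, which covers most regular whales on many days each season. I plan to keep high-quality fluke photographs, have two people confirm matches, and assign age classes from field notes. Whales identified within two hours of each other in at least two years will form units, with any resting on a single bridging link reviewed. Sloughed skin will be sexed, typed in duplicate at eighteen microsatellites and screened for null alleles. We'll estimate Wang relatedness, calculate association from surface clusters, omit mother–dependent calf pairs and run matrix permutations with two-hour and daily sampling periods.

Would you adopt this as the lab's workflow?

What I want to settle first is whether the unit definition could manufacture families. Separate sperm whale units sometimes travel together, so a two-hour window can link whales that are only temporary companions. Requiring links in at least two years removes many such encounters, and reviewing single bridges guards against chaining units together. But what happens when that rule runs for fifteen years? Links can only accumulate. Two units that gradually merge, or two matrilines that are often apart, could qualify as one for the whole record. Pooling them risks lowering within-unit relatedness and strengthening the apparent preference for kin within units.

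None of the planned checks would expose this. When whole groups meet, many pairs become linked, so there is no single bridge to review. Photo confirmation and duplicate typing verify records that are already correct. The permutations take the unit list as given, and both two-hour and daily periods still pool all the years, hiding when the whales lived apart.

I would adopt the workflow only with a yearly check before units are fixed, which your dense coverage allows. Calculate daily half-weight indices within each provisional unit for every well-observed year, and look for modularity above roughly 0.3. If subsets move from separation to near-constant company, retain the original units and record the merger. If they fluctuate, keep one unit with labelled subsets and report kinship tests pooled and split.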